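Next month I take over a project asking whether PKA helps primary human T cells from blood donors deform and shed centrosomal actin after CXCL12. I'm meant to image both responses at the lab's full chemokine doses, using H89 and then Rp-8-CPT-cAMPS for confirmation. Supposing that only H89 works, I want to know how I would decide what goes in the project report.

The customary move is to trust the selective antagonist and dismiss H89 as nonspecific, but that assumes the antagonist can reveal PKA's role under strong stimulation. In CEM cells it can't, and partial inhibition appears only with three- to fourfold less CXCL12. H89 blocks both responses in primary human T cells too, but the low-dose effect is established only in CEM, so it is my first thing to try.

I'll keep Rp-8-CPT-cAMPS at 200 µM for 30 minutes. Each donor's cells will get vehicle or antagonist with no, reduced or full CXCL12. My initial reductions will be from 1 to 0.3 µg/ml coated for shape and from 100 to 25 ng/ml soluble for actin, read at five minutes.

I'll compare changes from each treatment's own resting value, accepting a smaller change as inhibition only where that donor's vehicle cells still respond clearly. These cells are already round, and H89 raises their resting centrosomal actin with little change in shape, so I'll look at actin for resting drug effects.

I'll add the reduced doses from the first donor onward, and report an off-target effect only if responses survive verified PKA suppression.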